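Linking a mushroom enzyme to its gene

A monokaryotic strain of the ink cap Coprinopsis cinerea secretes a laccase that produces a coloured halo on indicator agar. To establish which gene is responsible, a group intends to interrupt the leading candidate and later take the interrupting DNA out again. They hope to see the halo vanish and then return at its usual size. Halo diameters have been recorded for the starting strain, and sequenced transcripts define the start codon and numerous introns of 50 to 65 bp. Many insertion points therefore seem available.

Many positions will serve for switching a gene off, but fewer allow it to recover. With Cre excision, the restored gene must function while carrying a leftover loxP site. Introns as small as these may tolerate it badly, even if all their splicing signals are retained. A slow, faint halo would then cast doubt on an excision that had worked perfectly.

The better first choice lies about 7 bp ahead of the start codon. Insert the marker there between two loxP sites facing the same way, keeping every native base. The intact cassette cuts the coding region off from its promoter, yet expression can return almost to normal once it leaves. Inspect the predicted final sequence for surplus cloning DNA and unwanted start codons.

After confirming halo loss, apply Cre and identify excisants by a PCR product that exceeds the wild-type product by the scar length. Plate equal inocula of several beside the original and interrupted strains, recording when halos appear and how strong they become.

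That comparison is essential, since few genes have been examined and reports are inconsistent. Some genes may be sensitive upstream, and long introns may accept a scar. For permanent deletions, the placement question does not arise.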